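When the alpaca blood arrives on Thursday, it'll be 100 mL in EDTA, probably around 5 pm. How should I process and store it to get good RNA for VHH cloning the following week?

Isolate the PBMCs on Thursday evening, lyse them in TRIzol and freeze at −80 °C, where the RNA will keep for months. Allow about two hours, and have the blood shipped at room temperature.

Dilute it 1:1 with PBS and layer about 33 mL over 15 mL of room-temperature Ficoll-Paque in each of six tubes. Spin at 400 to 800 g for 30 minutes at 20 °C with the brake off. Collect the interfaces, wash twice in PBS at 300 g for 10 minutes and count, expecting on the order of 10^8 cells. Some red cell carryover is common with alpaca blood and does no harm.

Loosen the pellet, add 1 mL of TRIzol per 5 to 10 million cells, pipette until smooth and freeze in 1 mL aliquots. Next week, extract half and keep the rest as insurance. Look for sharp rRNA bands or a RIN of about 8 or better, and make cDNA the same day.

If you prefer columns, freeze the cells lysed in RLT with mercaptoethanol instead. LeukoLOCK filters with RNAlater are quicker if you already have them. Should the delivery run very late, hold the blood at 4 °C without freezing, then warm it to room temperature and process first thing Friday, accepting some loss of yield.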